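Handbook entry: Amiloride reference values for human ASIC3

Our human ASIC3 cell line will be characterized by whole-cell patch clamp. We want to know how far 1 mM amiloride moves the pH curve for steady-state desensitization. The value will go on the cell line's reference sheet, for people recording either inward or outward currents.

Most people would measure at −70 mV and reuse that value. However, rat ASIC3 in CHO-K1 cells loses nearly all of amiloride's acidic shift at +50 mV with internal sodium. Human ASIC3 needs its own check.

1. Record curves with and without amiloride at both voltages, so each shift has its own control.
2. Keep one pipette solution, because replacing potassium with sodium might contribute.
3. Fix calcium, because raising it shrinks the rat shift.
4. Test other gating effects separately, because some ignore voltage.

If the shifts differ, list each with its voltage.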